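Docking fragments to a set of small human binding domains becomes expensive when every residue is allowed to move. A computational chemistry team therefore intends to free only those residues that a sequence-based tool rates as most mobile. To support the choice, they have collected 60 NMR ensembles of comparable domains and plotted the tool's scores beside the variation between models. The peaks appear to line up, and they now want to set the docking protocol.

Start with what produces those peaks. NMR models scatter where motion is greater or restraints are fewer, and both conditions are common in loops. Sequence also reveals where loops lie. For score P, spread R and secondary structure class C,

Cov(P, R) = Cov(E[P|C], E[R|C]) + E[Cov(P, R|C)].

The first term can make the total positive even when the second is zero. Matching peaks may therefore say nothing about which loop residues to free.

To measure what class alone achieves, predict it from sequence and set B = 1 for helix, 2 for strand and 3 for coil. Obtain R by averaging each residue's RMSD over sliding ten-residue fits, which removes rigid-body motion. Since B is ordinal, use Spearman correlations with averaged ties, giving for each domain

d = ρ(P, R) − ρ(B, R).

Let the tool select residues if median d is positive and a Wilcoxon signed-rank test is significant. Otherwise, start from predicted loops. Judge its correlations against roughly 0.7, a tentative upper reference you can check with structure-based CABSflex runs. Passing does not establish how far residues should move.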